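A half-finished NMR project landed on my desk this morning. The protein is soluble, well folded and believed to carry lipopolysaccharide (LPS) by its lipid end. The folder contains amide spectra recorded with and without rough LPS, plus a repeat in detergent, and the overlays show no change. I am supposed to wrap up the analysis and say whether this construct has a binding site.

I cannot call this negative yet. Rough LPS can leave too little ligand accessible, even with detergent present. I will repeat the experiment, detergent-free, with smooth LPS, whose water-loving O-antigen improves dispersal. Beginning near 0.1 mg/mL, I will compare intensities with the free protein's at each addition and approach 0.8 mg/mL only if they persist. Small, clustered shifts would mark a site even without saturation, whereas a whole domain fading would suggest micelle binding. The precedent is narrow, so my own repeat must show whether the switch helps this protein.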